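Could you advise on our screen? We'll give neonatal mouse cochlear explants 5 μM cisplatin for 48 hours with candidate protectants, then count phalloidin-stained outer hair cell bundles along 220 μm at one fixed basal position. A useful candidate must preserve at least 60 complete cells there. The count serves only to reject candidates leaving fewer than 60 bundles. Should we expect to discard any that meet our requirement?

Sensitivity varies along the cochlea, but your fixed position takes care of that.

You are inferring a whole cell from one durable part, and parts that outlast their owners inflate a count. Cisplatin does cause this: it can decapitate hair cells, leaving a stained bundle with no body. Some of your bundles will probably be such remnants, and a claim about how many cells survived would require seeing the bodies.

To mislead you, however, the extra bundles would have to cause a wrong rejection. Every complete cell has a bundle, so complete cells cannot outnumber bundles. A stretch with 50 bundles holds at most 50 complete cells, and removing remnants would only take it further below your threshold.

Expect no wrong rejections from this source. Stain with phalloidin, count the 220 μm stretch, and drop candidates below 60 as planned.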